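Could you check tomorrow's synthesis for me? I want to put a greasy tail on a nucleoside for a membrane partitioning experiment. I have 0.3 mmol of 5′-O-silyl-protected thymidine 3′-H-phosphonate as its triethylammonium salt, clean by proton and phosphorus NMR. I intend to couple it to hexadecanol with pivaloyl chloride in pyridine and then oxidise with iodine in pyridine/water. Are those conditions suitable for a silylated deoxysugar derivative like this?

Yes, go ahead in pyridine. It causes trouble when the H-phosphonate occupies the anomeric position of a reactive sugar, where it can displace the activated group and form an N-glycosyl pyridinium salt. That situation calls for 2,6-lutidine throughout. Your phosphorus is on the 3′ oxygen, while the anomeric carbon carries thymine, so that route is closed. Dry the salt, couple for the customary few minutes, and confirm conversion by ³¹P NMR. Then add your iodine solution, quench with thiosulfate and isolate the diester as its triethylammonium salt.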